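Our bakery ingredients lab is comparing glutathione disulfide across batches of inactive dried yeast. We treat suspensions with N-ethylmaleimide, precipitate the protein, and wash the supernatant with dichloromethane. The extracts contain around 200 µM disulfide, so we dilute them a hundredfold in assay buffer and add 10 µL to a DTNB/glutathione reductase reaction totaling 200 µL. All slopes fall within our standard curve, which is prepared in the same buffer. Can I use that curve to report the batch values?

These slopes reflect enzyme turnover, which leftover dichloromethane can cut by about half when extract makes up a large part of the reaction. That is when octanol washes are worthwhile. Your extract is diluted a hundredfold and then twentyfold, making it just 0.05% of the well, so solvent carryover is negligible.

Go ahead with your present washes and buffer curve. Subtract the blank rate, divide by the calibration slope to obtain the concentration in the well, and multiply by 2,000. Then use the preparation volumes and yeast mass to report disulfide per gram.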